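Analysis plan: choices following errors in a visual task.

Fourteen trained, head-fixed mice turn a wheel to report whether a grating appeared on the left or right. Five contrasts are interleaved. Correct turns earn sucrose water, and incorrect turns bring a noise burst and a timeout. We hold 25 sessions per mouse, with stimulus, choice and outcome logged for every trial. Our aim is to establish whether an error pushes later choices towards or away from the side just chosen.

The primary analysis will condition on engagement. Episodes of stimulus-blind responding to one side supply a disproportionate share of an expert's errors, so pooling can turn switching into apparent repetition. Trimming session ends would leave mid-session episodes untouched.

For each mouse, we will fit hidden Markov models with a logistic choice rule per state (GLM-HMMs), using stimulus and bias inputs and multiple initialisations. Held-out session likelihood will decide among one to four states. Trials count as engaged when their posterior probability exceeds 0.8 for states with steep psychometric curves and few easy errors. We will also vary that threshold.

We will regress choice on contrast, session bias, and seven lags each of rewarded and unrewarded choices, taken from the original sequence. Engaged, disengaged and pooled weights will appear together, with error counts and intervals across mice.

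Before and after splitting, we will check for flat, positive error weights and for repetition rising over consecutive errors.

Evidence for sign reversal is limited, and removing repetitive runs can itself create switching. We will therefore compare our weights with those from simulated state-switching mice without history effects, analysed identically.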